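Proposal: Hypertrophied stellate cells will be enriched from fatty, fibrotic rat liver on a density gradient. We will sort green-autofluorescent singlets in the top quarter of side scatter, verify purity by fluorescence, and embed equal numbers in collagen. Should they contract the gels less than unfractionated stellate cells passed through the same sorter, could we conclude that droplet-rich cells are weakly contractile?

Review: One group is drawn from the extreme of an optical proxy and then verified with a marker already used to select it. Wherever deteriorated cells share those signals, this can concentrate them in one arm of a comparison without the check revealing it.

In the corresponding mouse preparation, the highest-scattering green cells mostly leave the sorter opaque, lacking distinct droplets. They are probably damaged. This is untested in rats, but if it holds, weak contraction could reflect poor condition and be wrongly credited to droplet storage.

Please add a pilot. Spread the green-bright population along a linear side-scatter axis, preferably using the 561 nm laser, and collect medium and high bands separately. Score 100–200 cells per band by phase contrast and fluorescence, counting as intact only those whose glow is confined to droplets. If opaque cells dominate the high band, impose a ceiling and use the medium one. Even that gives only about half intact cells in mice, so report the intact fraction at embedding and allow for the mixture when interpreting contraction.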